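Does unequal RNA output from two X chromosomes mean that most cells use the same copy? Not always. Some samples are lopsided on other chromosomes too, possibly through contamination or pooling, so analysts examine those chromosomes in each sample. A reading with two possible sources cannot simply be assigned to one.

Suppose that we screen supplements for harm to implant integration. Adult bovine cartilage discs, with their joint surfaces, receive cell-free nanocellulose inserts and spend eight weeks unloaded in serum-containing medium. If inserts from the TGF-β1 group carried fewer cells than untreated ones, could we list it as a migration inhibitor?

This count also has a second source, and whichever group has more of it will seem more active. Cultured cartilage can erode at its surface, probably releasing cells onto the insert. The surface is therefore our equivalent of the other chromosomes. Deteriorating controls could make a protective supplement look inhibitory. Other labs' findings are mixed, so check for this, but keep eroded samples, since erosion is itself a treatment outcome.

1. Fix fresh discs to establish preparation damage.
2. In every vertical section, grade erosion blind from 0 (smooth) to 3 (surface lost), and count insert cells.
3. Plot both by treatment, with one summary per disc.
4. Report fewer cells with a smoother surface as suggesting protection, leaving the effect on migration unresolved.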